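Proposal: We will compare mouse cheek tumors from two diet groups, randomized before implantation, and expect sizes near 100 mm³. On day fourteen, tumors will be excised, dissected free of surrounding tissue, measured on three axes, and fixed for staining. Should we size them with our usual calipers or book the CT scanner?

Review: Small cheek tumors and calipers made me pause, because a reading that includes other material overstates its target. Gut bacteria, for instance, can be credited with making acid that entered their culture with the food. In a living mouse, muscle does the inflating, and 100 mm³ by calipers may be almost no tumor.

That requires normal tissue between the jaws, and your dissection removes it before measurement. You also measure thickness directly, and no reading from an intact cheek determines enrollment or serves as a baseline.

Use the calipers. Measure each fresh specimen, calculate length × width × thickness × π/6, and compare the absolute volumes between diets as usual. There is no need to book scans.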